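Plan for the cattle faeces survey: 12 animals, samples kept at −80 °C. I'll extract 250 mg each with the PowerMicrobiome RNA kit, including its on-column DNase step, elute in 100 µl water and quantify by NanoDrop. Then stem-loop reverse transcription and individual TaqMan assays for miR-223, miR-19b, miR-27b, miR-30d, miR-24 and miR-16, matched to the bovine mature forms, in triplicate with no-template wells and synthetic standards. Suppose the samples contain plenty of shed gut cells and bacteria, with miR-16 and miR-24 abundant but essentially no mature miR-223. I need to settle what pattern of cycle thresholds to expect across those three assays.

If your survey gave a wrong answer with clean blanks and good standard curves, I would look for something present only in the faecal extracts. One candidate is genomic DNA from shed cells and bacteria, since no-template wells cannot reveal it and on-column digestion may leave traces. However, stem-loop reverse transcription adds an artificial sequence to the short cDNA. The reverse primer depends on that sequence, and the probe typically spans the junction, so the genomic miR-223 locus does not supply the intended amplicon. Enough DNA would have to survive digestion and then misprime into a probe-binding product to give a reproducible signal. That is unlikely, and a few wells without reverse transcriptase would check it.

The other candidate is poor recovery or inhibition, which synthetic standards in clean buffer would also miss. NanoDrop will mostly measure bacterial RNA, so it says little about host microRNA input. Still, the kit is designed to remove faecal inhibitors, and abundant targets would need to lose orders of magnitude of signal to disappear. A tenfold loss costs only about 3.3 cycles. Follow the binding conditions that retain small RNA, and these effects should at most shift the values without changing the pattern. Good miR-16 and miR-24 signals will themselves show that small RNA was recovered and amplified.

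You should expect clear, reproducible amplification of miR-16 and miR-24, with cycle thresholds roughly in the twenties to low thirties depending on input, and no reliable order between those two. The miR-223 assay should be undetermined, or give only sporadic late signals beyond roughly 35 cycles. Report it as not detected when it falls below the detection limit established with your synthetic standard.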